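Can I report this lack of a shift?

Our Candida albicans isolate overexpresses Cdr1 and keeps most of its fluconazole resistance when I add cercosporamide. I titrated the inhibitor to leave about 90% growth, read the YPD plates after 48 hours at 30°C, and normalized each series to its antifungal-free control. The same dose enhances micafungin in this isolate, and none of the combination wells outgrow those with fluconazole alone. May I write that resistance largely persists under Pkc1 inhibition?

Yes, that is a reasonable reading. A cercosporamide negative is suspect when the partner is terbinafine, because that pairing can hide a real Pkc1 contribution and reportedly protects hypersensitive mutants. In that case you would switch to staurosporine. You used fluconazole, which is a suitable partner for cercosporamide, so there is no need to replace your experiment.

Your controls cover the ordinary concerns. Micafungin enhancement shows that the inhibitor is active in these cells at your dose, and the fluconazole wells show no sign of antagonism. The outcome also makes biological sense, since isolates overexpressing the Cdr1 efflux pump can retain much of their fluconazole resistance when Pkc1 is inhibited.

Plot both normalized curves and give their MIC80 values, meaning the lowest concentrations that reduce growth by 80%. If a curve never gets there, report its value as above the highest concentration tested. State the inhibitor dose and show the micafungin control alongside. Keep your sentence specific to this isolate, this antifungal and these growth conditions.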